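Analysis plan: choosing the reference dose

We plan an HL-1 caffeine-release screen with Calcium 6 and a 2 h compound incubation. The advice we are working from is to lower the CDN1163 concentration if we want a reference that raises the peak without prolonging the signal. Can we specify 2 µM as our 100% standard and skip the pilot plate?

No, the pilot has to stay. What we can rely on is that CDN1163, in these cells and with this incubation, increases both peak height and half-decay, the latter from a few seconds to just short of a minute. Lowering the concentration is a sensible first attempt, but a dose that separates the two effects is not assured. At 2 µM we could have residual slowing, or too little rise in the peak to be useful.

One plate will therefore carry 0.1% DMSO and 1, 2, 10 and 50 µM CDN1163. Readings will be taken every 2 s, covering 10 s of baseline and 3 min after 10 mM caffeine. For each well we will calculate the rise above baseline and the time from the peak until half of that rise is gone.

A dose will be accepted as an amplitude reference only if it exceeds vehicle in height and roughly matches it in half-decay. If none does, CDN1163 will be a plate response check. In either case, we will score candidates against DMSO and report their half-decay.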